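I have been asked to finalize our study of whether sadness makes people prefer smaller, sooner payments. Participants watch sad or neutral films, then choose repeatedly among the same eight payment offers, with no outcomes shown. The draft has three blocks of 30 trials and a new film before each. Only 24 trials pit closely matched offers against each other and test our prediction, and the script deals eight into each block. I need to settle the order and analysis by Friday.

First, I will move all 24 closely matched trials into block one, alongside six essential fillers. Later films can keep people reporting sadness while its influence on their choices dwindles, so the even split could cost a third to a half of our effect.

To price that, I use R = Σ w_b × λ^(b−1), where w_b is block b's share of critical trials and λ is the fraction of the effect retained per block. Required recruitment scales as 1/R². Equal thirds give R = 0.55 if λ is 0.45, and 0.73 if it is 0.7. That means roughly triple or double the participants.

I will preregister the sad versus neutral contrast in block one as primary. The secondary trials can go later, though they will probably understate any mood effect.

The evidence for this fading is limited and its cause is unknown. I will therefore run a pilot with critical pairs counterbalanced across blocks and plot the group difference in choices by block and position. Stable choice differences would justify spreading the trials again, but stable sadness ratings would not.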